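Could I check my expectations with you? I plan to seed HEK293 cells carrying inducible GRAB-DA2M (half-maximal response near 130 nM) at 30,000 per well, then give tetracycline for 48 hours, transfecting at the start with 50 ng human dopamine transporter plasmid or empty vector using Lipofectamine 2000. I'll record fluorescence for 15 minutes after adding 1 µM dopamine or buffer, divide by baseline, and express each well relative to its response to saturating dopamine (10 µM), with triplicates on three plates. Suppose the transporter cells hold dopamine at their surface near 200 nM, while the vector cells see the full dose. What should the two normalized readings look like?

Let's start with occupancy, assuming simple one-site binding. At 200 nM the sensor is 200/330, or 61%, occupied. At 1 µM it is 88% occupied, and at 10 µM it is 99%. A fivefold concentration difference therefore gives a much smaller difference in signal.

My first concern would be that the transporter also depletes your 10 µM reference, inflating the normalized reading. But uptake has a Km of roughly 1 to 3 µM, so it begins to saturate at that dose. Even if it managed the same fivefold reduction, the remaining 2 µM would give 94% occupancy, moving your result only from 0.61 to about 0.65. The reference holds up.

Could dopamine run out? Assuming 100 µl in a 96-well plate, you add 100 pmol. Roughly 100,000 cells with a million sensors each would bind under 0.2 pmol, which is negligible. Uptake matters more: diffusion reaches about a millimetre in 15 minutes, against a liquid depth of about three, so an unstirred monolayer might remove roughly 20 pmol. That allows local depletion and some drift without exhausting the well. The sensor responds within seconds or less, so it will follow the surface concentration easily.

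Your 200 nM also has to describe the monolayer as a whole, since untransfected cells may see more dopamine. Neighbours share a depletion layer much wider than a cell, so this is reasonable with decent transfection and confluent cells.

Under your assumption, expect about 0.61 for transporter cells and 0.90 for vector cells, a signal roughly one third lower. Those figures apply to the response above baseline, so subtract the matched buffer F/F0 from both the test and 10 µM values before dividing, and use the same time window after mixing has settled.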